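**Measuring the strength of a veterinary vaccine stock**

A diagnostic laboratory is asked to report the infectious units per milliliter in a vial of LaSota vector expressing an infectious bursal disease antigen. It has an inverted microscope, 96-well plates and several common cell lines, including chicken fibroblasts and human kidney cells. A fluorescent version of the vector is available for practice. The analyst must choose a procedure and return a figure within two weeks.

Most analysts would reach for DF-1 chicken fibroblasts, reasoning that an avian virus belongs on avian cells. Yet a cell can support replication without looking infected, and DF-1 may appear unchanged after a week. The usual second choice, HEK293, can work with the fluorescent vector but show only lone rounded cells with the vaccine. Either route risks understating the titer.

The better starting point is an adherent Vero monolayer in serum-free VP-SFM, where infection draws rounded cells into aggregates and opens holes in the sheet, often by day 4.

Begin with 15,000 cells per well in 100 µL of this medium, supplemented with glutamine. One day later, substitute 100 µL of virus diluted in tenfold steps, with eight wells at each step. All wells, including mocks, receive 1 µg/mL TPCK-trypsin. After four and seven days at 37°C, record which wells have aggregates or disruption not seen in the mocks. The positive control must be the vaccine construct, since a reporter can set an unrealistically conspicuous standard.

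The titer follows from log10(TCID50/mL) = x + d(S − 0.5) − log10(V), in which 10^−x is the final dilution that infects every well, d is the log10 dilution step, S sums the positive fractions starting with that dilution, and V is the milliliters inoculated. Suppose eight wells are positive at 10^−5, four at 10^−6 and none thereafter. Then S is 1.5, and the log titer is 5 + 1 + 1 = 7. Missing those four wells would cut the answer about threefold.

Only a few constructs underpin this recommendation, and it may not extend to other strains or to immunostaining. For each new construct, test one stock on triplicate plates across candidate cells and media, and favor early, distinct damage with the highest titer and healthy mocks. The result measures infectivity, so antigen expression requires its own test.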